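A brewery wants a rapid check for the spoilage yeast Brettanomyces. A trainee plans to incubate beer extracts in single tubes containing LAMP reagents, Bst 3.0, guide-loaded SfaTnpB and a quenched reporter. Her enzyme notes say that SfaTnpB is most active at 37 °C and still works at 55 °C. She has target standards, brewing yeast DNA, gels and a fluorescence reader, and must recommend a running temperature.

**Question 1. Which temperatures should she compare?**

She should test the complete mixture from 42 to 54 °C at two-degree intervals, using about 1,000 copies and matched blanks. Most of the familiar 50–65 °C range is too warm for this pairing. Activity alone at 55 °C merely sets an upper bound.

**Question 2. Would a fluorescent tube without a gel ladder count as a success?**

Yes, provided its blank stays dark. Repeated reporter cutting makes a small amount of product detectable, so keeping the nuclease working matters most. Gels and intercalating dyes reward DNA yield and favour excessive heat.

**Question 3. How does she reach a final setting?**

She measures cleavage triggered by a fixed dose of heat-inactivated amplicon, with and without primers and polymerase, and lowers whichever inhibits. She then repeats the cooler temperatures with diluted standards, choosing the most consistently sensitive one with negative blanks. Around 46–48 °C for 40 minutes is likely, though other primer sets may differ and lower temperatures remain untested. Because cooling may encourage mispriming, she verifies beer extracts and related yeasts against qPCR.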